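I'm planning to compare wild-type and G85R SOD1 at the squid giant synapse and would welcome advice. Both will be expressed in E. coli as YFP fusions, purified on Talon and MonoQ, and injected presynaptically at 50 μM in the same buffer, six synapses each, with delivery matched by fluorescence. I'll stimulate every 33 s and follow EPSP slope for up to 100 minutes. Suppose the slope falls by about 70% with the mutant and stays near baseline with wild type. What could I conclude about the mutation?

YFP is larger than the SOD1 subunit it labels, so it is reasonable to ask whether the tag disturbs transmission. But both proteins carry it, are purified the same way and are delivered to matched fluorescence. If YFP at that load depressed release, the wild-type synapses would decline too. Their stability argues against that, and equally against the buffer, injection or rundown over 100 minutes causing the fall. The variable separating your groups is the G85R substitution.

Stimulating every 33 seconds allows ample recovery, so ordinary synaptic depression is also an unlikely cause. Normalize each synapse to its own baseline and compare the groups with six replicates each. Presynaptic delivery points to an action in the terminal, although EPSP slope cannot distinguish changes in the spike, calcium entry or vesicle availability.

A consistent 70% fall would let you conclude that G85R gives the SOD1 fusion an acute inhibitory effect on synaptic transmission that wild type lacks at the same dose. With the squid's own SOD1 still present, this supports a toxic gain of function.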